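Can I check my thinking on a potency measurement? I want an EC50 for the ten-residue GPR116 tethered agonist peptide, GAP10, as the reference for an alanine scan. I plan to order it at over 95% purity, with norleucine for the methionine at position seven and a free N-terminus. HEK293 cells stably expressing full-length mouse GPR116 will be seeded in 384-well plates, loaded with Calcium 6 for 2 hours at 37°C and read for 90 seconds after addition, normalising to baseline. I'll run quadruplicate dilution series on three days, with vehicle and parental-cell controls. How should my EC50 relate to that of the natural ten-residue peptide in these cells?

On addition, the peptide must stay dissolved, reach the receptor and insert its N-terminal residues into the transmembrane pocket normally used by the tethered agonist. The free N-terminus matches the end produced by self-cleavage, leaving position seven as the only chemical difference.

That position deserves attention, because the conserved methionine is one of the buried hydrophobic contacts. Norleucine, however, replaces only the sulfur with a methylene group, preserving an uncharged, unbranched side chain of nearly the same length. A large potency loss would require a strong dependence on sulfur itself, whereas this contact is mainly hydrophobic packing. A modest shift is more plausible. Norleucine also avoids oxidation to the polar sulfoxide during storage and handling.

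The cells, meanwhile, spend two hours taking up dye at 37°C, then experience a plate transfer and a liquid addition. Could they be desensitised before the reading? Loading is routine for this dye, no peptide is present during the wait, and the receptor's own agonist remains largely enclosed in the GAIN domain. Cooling or addition shear may disturb calcium briefly, but vehicle and parental wells will reveal this, and either peptide would face the same conditions. The Gq response develops within seconds to tens of seconds, so 90 seconds should capture its peak.

Finally, short tethered-agonist peptides often need tens to hundreds of micromolar, where aggregation could flatten the curve. One methylene substitution is unlikely to change solubility greatly, but the highest concentrations should remain clear and reach a plateau at matched solvent content.

The EC50 should therefore be close to that of natural GAP10, as a rough estimate within two- to threefold, with a similar maximum response. It is a suitable reference for the scan, provided the other variants retain norleucine at position seven. Reporting it as the natural peptide's exact EC50 would require a side-by-side curve.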